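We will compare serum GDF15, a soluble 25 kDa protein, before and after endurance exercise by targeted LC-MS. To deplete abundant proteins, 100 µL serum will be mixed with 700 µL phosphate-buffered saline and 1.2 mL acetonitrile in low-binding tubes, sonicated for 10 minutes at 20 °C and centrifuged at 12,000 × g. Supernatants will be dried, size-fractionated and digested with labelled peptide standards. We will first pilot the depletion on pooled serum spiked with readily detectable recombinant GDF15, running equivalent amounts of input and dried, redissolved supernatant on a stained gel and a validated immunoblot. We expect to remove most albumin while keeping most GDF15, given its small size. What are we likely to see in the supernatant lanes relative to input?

The mixture totals 2.0 mL, giving 60% acetonitrile and a twentyfold dilution of serum. Assuming typical serum, it contains about 3.5 mg/mL protein, including 2 mg/mL albumin.

The first question is whether albumin still precipitates at this dilution. Dilute proteins can resist organic solvents when salt is scarce, but saline and serum supply roughly 60 mM salt in the final mixture, enough to screen charge repulsion and favour aggregation. Sonication may disperse clumps, but it should not make them soluble. Most albumin should therefore pellet.

The next question is whether GDF15 stays behind. Acetonitrile depletion works best for peptides and very small proteins, which can remain solvated while larger chains aggregate. It has no sharp size cutoff, and recovery becomes increasingly poor and protein-dependent above roughly 10 to 20 kDa. Being smaller than albumin is not sufficient.

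Mature GDF15 is a 25 kDa dimer. Its chains are about 12 kDa each, but a disulfide joins them, and nothing in this step reduces it. Its compact cystine-knot fold may resist unfolding, yet folded proteins also precipitate when the solvent becomes less polar. Acid can keep such proteins dissolved in acetonitrile by giving them a large positive charge, whereas this mixture is buffered near neutrality. The salt that helps albumin aggregate should thus do the same for GDF15, and about 7 mg of serum protein offers ample opportunity for co-precipitation.

Low-binding tubes limit adsorption but cannot prevent loss into the pellet. Incomplete redissolution could lower recovery further, and labelled peptides added at digestion cannot correct for either loss. The pilot should reveal the combined effect, since the spike is readily detectable and loading equivalent amounts of original serum makes the lanes directly comparable. Exact recovery cannot be calculated from these facts, but they point towards substantial loss.

The stained supernatant lane should therefore be much fainter than input, with most albumin and other large proteins gone and mainly small species remaining. On the immunoblot, GDF15 is likely to be much weaker than input, possibly undetectable, because it has precipitated too. The pilot should be run with the resolubilized pellet blotted alongside, before any study samples are committed to this depletion.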